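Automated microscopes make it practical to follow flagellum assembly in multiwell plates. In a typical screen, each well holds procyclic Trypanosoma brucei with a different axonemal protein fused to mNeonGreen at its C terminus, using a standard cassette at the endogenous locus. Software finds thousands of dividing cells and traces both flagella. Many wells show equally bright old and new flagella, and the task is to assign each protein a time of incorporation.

Score these wells as "fusion enters growing flagella". A C-terminal tag can erase a late protein's preference for the old flagellum while leaving it on the axoneme, possibly by replacing the regulatory 3′ untranslated region (UTR) or disturbing binding. Imaging more cells only repeats that error. Its frequency is unknown, as the evidence covers just two related proteins.

Before assigning native timing, retag each candidate with N-terminal mNeonGreen, keeping its own 3′ UTR. Calculate new-to-old ratios of background-subtracted intensity per micrometre. Values near one in both lines support incorporation during assembly. Settle conflicts by staining wild-type cells with an antibody.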